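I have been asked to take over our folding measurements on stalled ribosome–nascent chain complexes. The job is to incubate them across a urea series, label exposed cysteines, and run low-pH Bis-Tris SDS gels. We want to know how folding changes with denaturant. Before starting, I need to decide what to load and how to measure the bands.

Peptidyl-tRNA can carry its urea history through SDS. In SecM-stalled E. coli FLN5 complexes, it runs lower after intermediate urea, and removing the tRNA abolishes the shift. I should allow for that in ours, since fixed boxes would miss signal and a dip could pass for cleavage or unfolding.

After quenching the label, I will digest part of each sample with RNase A and load it beside the remainder. If only the undigested bands dip, I will attribute that to the tRNA, box each lane individually, and read folding from the labelled fraction.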